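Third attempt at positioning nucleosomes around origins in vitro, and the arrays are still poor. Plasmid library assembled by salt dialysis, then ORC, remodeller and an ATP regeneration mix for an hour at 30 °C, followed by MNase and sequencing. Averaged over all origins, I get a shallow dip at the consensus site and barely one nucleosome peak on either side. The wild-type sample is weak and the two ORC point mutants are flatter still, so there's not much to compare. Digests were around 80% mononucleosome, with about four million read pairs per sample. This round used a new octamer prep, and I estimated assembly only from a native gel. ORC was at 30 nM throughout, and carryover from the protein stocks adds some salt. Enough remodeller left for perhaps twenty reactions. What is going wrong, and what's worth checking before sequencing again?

My best bet is underassembled chromatin. Sparse nucleosomes cannot form good arrays, your octamer prep is new, and a native gel says little about density on plasmids. Check the octamer's stoichiometry by SDS-PAGE, then titrate histone:DNA mass ratios from about 0.6 to 1.4, alongside old octamer if available. Run limited MNase digests and take the highest ratio that stays soluble and gives an extended ladder. This uses no remodeller.

Next comes salt carryover, which weakens ORC binding and could penalise the mutants if their stocks are more dilute. Calculate the final salt, aim for roughly 50 to 100 mM, and match storage buffer across samples.

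Third is weak remodeller or limiting ORC. Spend about six reactions on the best chromatin: no ORC, 30 nM and 90 nM, each at two remodeller concentrations. Read them by MNase-qPCR at a few strong origins, comparing the consensus site with the flanking nucleosomes. If nothing improves, test remodeller activity by mononucleosome sliding before making more.

Your digestion and depth sound reasonable. Today, replot the existing data with origins oriented by the consensus's T-rich strand, using midpoints of 140 to 160 bp fragments, since misalignment blurs arrays. Sequence the mutants again only once wild type clearly beats the no-ORC control. If either is yeast Orc4-R267A, first compare its origin binding with wild type by gel shift in your reaction buffer. It can bind weakly as well as failing to hydrolyse ATP, so flatter arrays could simply mean less ORC on the origin.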